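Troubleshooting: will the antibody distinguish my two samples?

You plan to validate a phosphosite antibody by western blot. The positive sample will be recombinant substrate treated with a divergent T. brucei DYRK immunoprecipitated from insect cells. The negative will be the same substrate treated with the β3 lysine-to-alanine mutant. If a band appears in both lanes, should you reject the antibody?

Check the enzyme before blaming the antibody, because your negative sample may contain the phosphosite. For at least one divergent DYRK from this parasite, lysine-mutant immunoprecipitates have around half the activity of wild type on a generic substrate. The mutant's knockout-like effect in culture gives no assurance, since dominance there does not track activity. Its activity on native substrates has not been established, so test your own.

1. Treat the substrate with wild type, mutant or a mock purification, adjusting the two enzymes to equal amounts by blot.
2. Measure phosphate transfer independently of the antibody, for example with radiolabeled ATP. Use your intended ATP concentration and a time within the linear range.
3. Retain the mutant if it is close to mock while wild type is much higher.
4. If it is well above mock, compare a fresh preparation with catalytic-aspartate and activation-loop mutants. Purify more thoroughly if every one stays high.

Make the negative sample with a well-expressed mutant that transfers almost no phosphate above background, and judge the antibody against that lane.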